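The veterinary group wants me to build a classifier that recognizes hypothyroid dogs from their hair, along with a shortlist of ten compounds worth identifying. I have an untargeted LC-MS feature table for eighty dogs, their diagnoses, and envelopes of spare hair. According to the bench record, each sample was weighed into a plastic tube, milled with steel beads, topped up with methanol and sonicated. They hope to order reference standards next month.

My shortlist can only be as good as the extracts, and these were made in the milling tubes. Steel scratches even good plastic, and methanol then dissolves contaminants out of it. I could filter against blanks and start modeling, but a useful marker suppressed by those contaminants would stay faint or absent. I want new extracts from powder moved out dry, since the powder I lose is something I can correct for.

The published basis should not be assumed to settle this, because the evidence is narrow and the effect in our tubes is unknown. I will first compare total signal and feature counts for blanks extracted in milled tubes and blanks given a mock transfer. My plan for the spare hair follows.

1. I will rinse tubes three times in methanol, wash beads three times in water and three in isopropanol, and dry them thoroughly.
2. I will vacuum-dry washed hair to constant weight, around five hours, then mill short lengths dry with three beads. I will start at 30 seconds and settle on the shortest time where filtered feature counts flatten.
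3. Crucially, I will shake the powder alone into a clean, tared tube and weigh it, with no scraping or rinsing.
4. I will sonicate it in 1 mL of methanol for an hour in an ice bath, centrifuge until clear, and draw a fixed volume into a fresh tube.
5. I will dry that under vacuum at room temperature and take it up in 100 µL of 1:1 acetonitrile and water for glass inserts. A pooled extract will show which injection volume gives the most features with little saturation.
6. I will reject features under three times the full-process transfer blank and divide the rest by transferred mass.

Plastic fragments could still travel with the powder, so I will look for polymer series before training the classifier or recommending any standards.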